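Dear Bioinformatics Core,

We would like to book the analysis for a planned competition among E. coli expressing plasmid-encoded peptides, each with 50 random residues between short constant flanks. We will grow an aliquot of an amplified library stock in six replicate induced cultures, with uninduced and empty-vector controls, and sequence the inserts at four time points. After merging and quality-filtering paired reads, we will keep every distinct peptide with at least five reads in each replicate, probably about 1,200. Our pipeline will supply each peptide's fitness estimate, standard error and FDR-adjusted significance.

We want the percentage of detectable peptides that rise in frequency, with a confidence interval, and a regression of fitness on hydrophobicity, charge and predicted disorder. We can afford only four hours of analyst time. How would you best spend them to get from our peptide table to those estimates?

The figure I hesitate over is 1,200, because distinct peptide sequences need not be distinct clones. Fifty residues take 150 bases, so a residual error rate of one in a thousand would put a mistake in about 14% of reads. Most mistakes are individually rare, but any particular substitution would appear about once per 3,000 reads of its parent. A clone with 30,000 reads in each replicate could therefore push hundreds of false variants past your threshold of five. An amplified library may well be uneven enough for that, and a handful of such clones could supply much of the table.

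Would your existing safeguards catch them? Merging and quality filtering reduce sequencing errors but leave PCR errors. Requiring presence in every replicate doesn't help much, since the same abundant parent regenerates the same variants each time. The uninduced and empty-vector controls address effects of expression, and FDR adjustment cannot tell that two rows represent one clone.

These variants would follow their parent's trajectory and share nearly all its hydrophobicity, charge and disorder. One successful clone could then count as hundreds of winners, biasing the percentage and making the regression look far more certain than it is. That would dwarf the binomial uncertainty of about three percentage points for 1,200 independent peptides, so refining the interval method seems a poor use of the time.

Fortunately, the distinction is easy to make. Unrelated random inserts should match at only about three of fifty positions, whereas error variants will match at nearly all. I can't know how many you will have without seeing the counts, but I am confident that checking comes first.

I would spend the first ninety minutes clustering the random regions, with the flanks removed, and summing counts under each family's most abundant sequence. The next hour would go to rerunning your fitness pipeline on those families. The remainder would cover the percentage rising, with a Wilson interval, and one multiple regression allowing for both the standard errors and scatter between clones. Please send the per-sample counts with the table so that we can do this. In the report, describe a rise as relative to the pool, since a harmless peptide gains share when its competitors are harmful.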